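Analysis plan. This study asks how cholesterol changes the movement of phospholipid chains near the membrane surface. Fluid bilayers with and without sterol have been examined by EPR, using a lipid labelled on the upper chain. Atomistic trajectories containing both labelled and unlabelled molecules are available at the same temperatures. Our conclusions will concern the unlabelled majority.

Host order and host correlation time will be separate primary outcomes. Our working expectation, appropriate to simulated fluid DPPC, is substantially greater order with little change in time, alongside a roughly twofold probe slowdown. Borrowing the probe's response would thus overstate the effect, while a cone model with constant diffusion would predict a spurious acceleration.

We will define unit axes u by crossing the nitroxide's two N–C bond vectors and, for the host, the two C–H vectors at the matching sn-2 carbon. We will average C(t) = ⟨[3(u(0)·u(t))² − 1]/2⟩ across molecules and time origins. Curves that reach a plateau will be fitted to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², and other runs will be extended. For each species and condition, we will report order S and effective time wτ1 + (1 − w)τ2, excluding gel samples.

Probes will be added until calculated line shapes converge, before comparison with EPR. Because evidence is narrow and mixed across laboratories, the analyst must test our expectation using uncertainties from trajectory blocks and independent NMR relaxation data.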